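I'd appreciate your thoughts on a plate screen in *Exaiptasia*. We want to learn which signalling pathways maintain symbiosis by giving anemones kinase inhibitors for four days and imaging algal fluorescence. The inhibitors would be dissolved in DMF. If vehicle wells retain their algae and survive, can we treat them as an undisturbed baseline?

You could end up labelling a responding animal undisturbed. In the coral *Montipora digitata*, at least one clone ejects mesenterial filaments in DMF with no detectable bleaching or mortality over four days. Whether anemones do likewise needs checking.

Dissolve inhibitors directly in seawater where possible, and otherwise keep DMF low and matched. Before screening, compare six individually housed anemones in vehicle with six in seawater, renewing at 48 h and scoring ejection blind by stereomicroscope at 96 h. If DMF clearly adds ejection, lower it and retest. If it adds none, proceed and score both controls on every plate.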